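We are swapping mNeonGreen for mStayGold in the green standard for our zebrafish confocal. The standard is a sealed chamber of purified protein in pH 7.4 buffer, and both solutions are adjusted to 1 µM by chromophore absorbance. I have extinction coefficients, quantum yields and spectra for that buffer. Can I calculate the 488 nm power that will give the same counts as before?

Yes, you can. Purified-protein values mislead when a living embryo determines how much protein folds, matures and persists. Your chambers contain purified protein matched by chromophore absorbance, so the number of mature molecules is already equal and those values apply directly.

For each protein, multiply the extinction coefficient at 488 nm by the quantum yield and the fraction of emission your detection path captures. Below saturation, the new power is the old power times the mNeonGreen product divided by the mStayGold product. Confirm the counts with one image of the new chamber.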